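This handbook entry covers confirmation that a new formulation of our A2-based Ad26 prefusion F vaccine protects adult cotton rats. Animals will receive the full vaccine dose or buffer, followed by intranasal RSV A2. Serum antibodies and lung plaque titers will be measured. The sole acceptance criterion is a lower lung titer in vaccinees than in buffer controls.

A2 challenge falls short when a study needs seropositive animals with culturable lung virus, which calls for borderline vaccination and RSV B Wash 18537. Here, virus-free lungs demonstrate the protection being tested.

1. Vaccinate at the full dose, because that is the dose under evaluation.
2. Measure antibodies at week 7 to document the response.
3. Challenge with the usual 10⁵ pfu of A2, which matches the vaccine.
4. Titrate lungs five days later, confirming infection in controls so that negative results are meaningful.
5. Accept the formulation if vaccinees meet the titer criterion.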